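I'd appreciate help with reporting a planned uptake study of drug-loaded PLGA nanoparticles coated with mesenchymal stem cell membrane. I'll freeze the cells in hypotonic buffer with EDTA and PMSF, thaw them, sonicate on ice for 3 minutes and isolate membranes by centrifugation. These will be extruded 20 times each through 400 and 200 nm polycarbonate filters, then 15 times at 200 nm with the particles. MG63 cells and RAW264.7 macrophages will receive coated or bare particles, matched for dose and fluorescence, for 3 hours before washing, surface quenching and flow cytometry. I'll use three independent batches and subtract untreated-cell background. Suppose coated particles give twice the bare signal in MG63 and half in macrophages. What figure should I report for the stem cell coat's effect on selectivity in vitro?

Selectivity here is uptake by MG63 cells relative to uptake by macrophages. If the background-subtracted signals for bare particles are M and R, bare selectivity is M/R. Coated selectivity is 2M/0.5R, or four times M/R. Differences in cell size or detector settings between the lines cancel, because each line is compared with itself.

One possible concern is that fluorescence might not represent internalized particles. Extrusion can lose material, and particles can stick to cell surfaces, but matching dose and fluorescence, washing and quenching address these effects. Any remaining brightness difference would multiply both cell lines' signals alike and cancel from the final ratio. Reduced dye leakage from coated particles would likewise tend to move both signals in the same direction, so it is a poor explanation for a doubling in one line and a halving in the other.

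Another concern is that freezing, sonication and extrusion could damage membrane proteins or leave the coat incomplete. Cold handling with protease inhibitors is a conventional way to limit damage, and imperfect coverage would more likely weaken the effect than create this opposing pattern. The comparison still measures the coat as actually prepared. Bare particles are the appropriate reference for that question, and another membrane type would be needed only to claim that the benefit is unique to stem cells.

The figure to report is a fourfold increase in MG63-over-RAW264.7 uptake selectivity relative to bare particles, at 3 hours in vitro. Both components should accompany it: twofold higher MG63 uptake and 50% lower macrophage uptake. Calculate the ratio for each batch and give the geometric mean with its confidence interval. The wording should make clear that selectivity improved fourfold, which does not necessarily mean that MG63 cells take up four times as much as macrophages.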